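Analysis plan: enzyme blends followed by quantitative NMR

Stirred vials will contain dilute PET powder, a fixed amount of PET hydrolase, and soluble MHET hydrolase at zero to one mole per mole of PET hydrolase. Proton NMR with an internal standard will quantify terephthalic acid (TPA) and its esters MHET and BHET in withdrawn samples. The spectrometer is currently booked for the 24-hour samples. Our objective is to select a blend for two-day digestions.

We will extend sampling to 12, 24, 36 and 48 hours. Even low MHET hydrolase doses can hinder depolymerization immediately, whereas removing inhibitory MHET helps late. Conversion may therefore decline with dose at 24 hours, despite purer TPA, yet peak at an intermediate dose around 48.

Conversion will equal 192.2 g/mol times total moles of TPA, MHET and BHET, divided by starting PET mass. We will divide by the time-matched zero-dose conversion and select at 48 hours. Because findings vary among laboratories, an independent series will check our choice.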